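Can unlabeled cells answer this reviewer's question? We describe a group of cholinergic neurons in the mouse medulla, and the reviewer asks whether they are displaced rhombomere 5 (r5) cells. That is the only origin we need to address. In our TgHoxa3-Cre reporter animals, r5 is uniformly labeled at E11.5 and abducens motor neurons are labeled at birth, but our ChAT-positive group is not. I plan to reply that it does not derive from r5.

Lineage label appears when Cre removes a stop cassette in a progenitor, whose descendants then keep expressing the reporter wherever they migrate. An unlabeled population therefore argues against an origin in whatever territory was efficiently recombined.

For TgHoxa3-Cre, that territory is r5 and rostral r6. Had you wanted to exclude r6 as well, its missed caudal portion would matter, and you would need MafB-Cre with its coverage confirmed. Your claim concerns only r5, where you have already seen uniform recombination, so your planned reply is sound.

Support it with a count. Select the neurons by ChAT staining and position, sampling the full extent of the group. In each mouse, divide the reporter-positive, ChAT-positive cells by all ChAT-positive cells in that group. Do the same for the abducens nucleus, which is an appropriate control because it comes from the very segment being tested. If your group is near zero and the control is near complete, show both with the embryonic image and state that the neurons are not derived from r5.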